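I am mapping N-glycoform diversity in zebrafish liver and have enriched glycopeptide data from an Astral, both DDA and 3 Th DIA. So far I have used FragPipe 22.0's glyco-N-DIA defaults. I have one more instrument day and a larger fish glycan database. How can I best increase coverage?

Put your existing DIA files straight into Byonic and have it determine precursor masses and charges from MS1. Your present workflow drops every glycan lacking a UniMod identifier during library export, so neither the extra day nor the database can complete that library. Use the fish glycans in Byonic instead.

Relabeling DIA as DDA for MSFragger yields very little, while DIA-Umpire may reach a quarter of the depth. Export losses can approach half in plasma, but zebrafish is untested, so count your unique peptide-glycan pairs before and after export.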